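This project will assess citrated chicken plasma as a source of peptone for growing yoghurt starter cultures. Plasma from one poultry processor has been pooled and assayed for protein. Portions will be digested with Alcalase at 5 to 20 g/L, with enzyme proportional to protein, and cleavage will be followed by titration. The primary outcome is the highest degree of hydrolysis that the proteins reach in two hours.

Salts and anticoagulant accompany the protein into every dilution, so even the weakest digest may be suppressed. The shortfall can be about a third in bovine plasma, but needs checking in chicken. We will therefore dialyse a portion cold (14 kDa cutoff), changing the distilled water until it remains near 1 µS/cm. Protein will be remeasured before loadings and doses are set. Dialysed and untreated portions will be digested at both extremes of loading. Dialysed values will estimate attainable cleavage, and any trend that dialysis removes will not be assigned to protein concentration.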